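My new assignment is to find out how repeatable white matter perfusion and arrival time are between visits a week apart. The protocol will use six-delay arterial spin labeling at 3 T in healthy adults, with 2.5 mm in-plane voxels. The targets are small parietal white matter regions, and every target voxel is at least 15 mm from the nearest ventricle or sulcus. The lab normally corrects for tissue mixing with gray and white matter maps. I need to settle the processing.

The first question is whether cerebrospinal fluid (CSF) needs its own term. It does when tissue borders fluid, because a two-tissue regression then books any signal in CSF spaces as tissue perfusion. In smoothed 3 T images of healthy adults, adding it lowers estimates near ventricles and sulci and changes gray matter values by about 10% in cortex and 30% in the choroid plexus.

What counts is the whole kernel. Mine is 5 × 5 voxels, or 12.5 mm across, so even its corners reach less than 9 mm from the center. The nearest ventricle or sulcus is at least 15 mm away. There is essentially no CSF space in these kernels to hold signal, whatever its source, and a coefficient fitted to a near-zero fraction would be unstable. The lab's usual model is the right one.

Here is what I'll do.

1. I'll correct for motion and form the mean control-minus-label image, ΔM, for each delay and visit.

2. I'll segment the anatomical scan and bring the gray and white matter fractions, pGM and pWM, into each visit's perfusion space, checking the alignment as always.

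3. At each of the six delays, I'll solve ΔM = pGM·mGM + pWM·mWM by least squares over the in-plane kernel, where mGM and mWM are the unknown tissue signals. If a kernel has no gray matter, this reduces to fitting white matter alone.

4. I'll fit the kinetic model to mWM across delays, using white matter parameters and our normal calibration, to obtain perfusion and arrival time.

5. I'll average within each region and calculate the within-person variation between visits.

Neither outcome depends on tissue next to fluid, so I have no need for a second fit with CSF. I'll go ahead with two tissues at both visits.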